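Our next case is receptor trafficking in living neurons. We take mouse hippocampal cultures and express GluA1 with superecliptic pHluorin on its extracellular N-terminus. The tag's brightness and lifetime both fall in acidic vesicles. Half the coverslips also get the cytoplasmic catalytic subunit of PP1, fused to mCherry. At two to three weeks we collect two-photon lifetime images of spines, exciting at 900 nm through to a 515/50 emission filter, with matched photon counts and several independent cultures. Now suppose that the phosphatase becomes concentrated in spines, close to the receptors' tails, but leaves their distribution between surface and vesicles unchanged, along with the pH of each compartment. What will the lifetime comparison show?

We have a green donor and a red acceptor crowded into the same spine, so let's ask whether energy transfer could shorten SEP's lifetime and mimic endocytosis. Their Förster radius is roughly 5 nm. However, SEP sits on an extracellular domain rising roughly 10 to 14 nm above the membrane, and we must cross another 4 to 5 nm of bilayer to reach mCherry. Even at 15 nm, the sixth-power dependence gives only about 0.1% transfer, or 3 picoseconds off a lifetime near 2.5 nanoseconds. We would need about 8 nm to get 5%. Several nearby acceptors won't make up that gap, and in vesicles SEP faces the lumen, still across the membrane.

Could mCherry contribute photons directly? It is weakly excited at 900 nm, and our filter passes about 490 to 540 nm, well short of its emission near 610 nm. Any immature green species should be faint beside surface SEP.

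That leaves SEP's pH environment and the mix of surface and vesicular receptors, both of which we have held constant. We should therefore see essentially the same spine lifetime with and without PP1-mCherry, dominated in both groups by bright surface receptors, correctly reporting unchanged trafficking.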